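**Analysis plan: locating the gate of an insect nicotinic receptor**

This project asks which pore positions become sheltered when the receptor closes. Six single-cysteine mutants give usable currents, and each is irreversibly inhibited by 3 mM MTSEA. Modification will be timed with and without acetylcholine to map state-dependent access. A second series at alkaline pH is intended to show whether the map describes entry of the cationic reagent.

Concentration dependence will be determined for every mutant before any rate is read as accessibility. At 3 mM, the rate may mainly reflect how often the protein presents its cysteine. Even a tenfold reduction in available reagent might then only double the modification time, while a more reactive thiolate need not shorten it. This explanation is tentative, and its generality is unknown.

1. Each mutant will receive 3, 0.5 and 0.1 mM MTSEA at pH 7.4 and 9.5.
2. Measured pH will give the cationic proportion, 1/(1 + 10^(pH − 8.5)), and its neutral complement.
3. Within each state, τ will be regressed on each form's reciprocal concentration. We will report the fitted intercept as τmin and, where it is appreciable, slope/intercept as K, the concentration for half-maximal speed.
4. Assigning the active form will require a common rising line with correctly ranked conditions.
5. Open-to-closed ratios will be taken where dilution slows both rates and leaves their ratio unchanged, using lower doses if necessary. These ratios will then be compared with the change in open probability.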